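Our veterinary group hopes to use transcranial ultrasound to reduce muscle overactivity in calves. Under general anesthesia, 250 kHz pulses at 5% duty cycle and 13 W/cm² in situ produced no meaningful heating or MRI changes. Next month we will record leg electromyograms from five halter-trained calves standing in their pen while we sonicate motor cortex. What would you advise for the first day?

Give each calf a ten-second trial exposure, then reduce the intensity and repeat whenever it shakes its head or moves abruptly. Collect data only at a level it ignores. Settings that are uneventful under anesthesia can disturb conscious animals without heating or injury, and that movement contaminates electromyograms. Plan on possibly keeping only a third of your intensity, around 4–5 W/cm², near where modest suppression remains detectable in sheep. This is a tentative extrapolation to calves, so check for a reversible decrease in the opposite leg against intensity-matched off-target controls.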